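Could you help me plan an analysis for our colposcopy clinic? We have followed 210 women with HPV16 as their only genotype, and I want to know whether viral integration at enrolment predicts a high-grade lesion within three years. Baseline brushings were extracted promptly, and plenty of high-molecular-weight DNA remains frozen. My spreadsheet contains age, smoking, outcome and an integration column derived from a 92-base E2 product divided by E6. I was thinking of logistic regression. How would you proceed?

Rebuild the integration column before fitting anything. Breaks that spare those 92 bases leave your ratio normal, so perhaps a quarter of the women with integration are in your comparison group. For now, relabel normal results "no E2 disruption detected."

Cover E1, E2, E4/E5, L2 and L1 with five HPV16 hydrolysis-probe amplicons of 1–2 kb, leaving as little uncovered as possible. Add a similarly sized E6/E7 reference. Amplify each separately with longer extension, verified efficiency and its own standard curve.

For each woman, divide every tile count by the reference and keep the minimum. Above 0.9 is presumed episomal, 0.1–0.9 is mixed, and below 0.1 is integrated. Lower the 0.9 boundary if replicated intact controls fall under it. Check a subset by junction sequencing, as tandem integrants and deleted episomes can mislead.

Then regress outcome on mixed or integrated status, adjusting for age and smoking. Refit without negatives above roughly 40 copies per cell (twice E6/E7 divided by a single-copy human gene), where episomes conceal integrants. Negative calls should never reduce clinical follow-up.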